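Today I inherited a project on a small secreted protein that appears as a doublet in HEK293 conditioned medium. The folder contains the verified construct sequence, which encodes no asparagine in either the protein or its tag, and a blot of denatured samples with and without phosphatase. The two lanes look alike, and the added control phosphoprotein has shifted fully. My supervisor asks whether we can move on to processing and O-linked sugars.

I first need to decide how much weight the negative digest can bear. Secreted proteins often have N-glycans, and with those attached, active phosphatase can leave a doublet intact even though phosphate causes it. For such a protein I would remove the glycans with PNGase F and ask whether phosphatase then closed the gap.

N-glycans are attached to asparagine, though, and this construct has none. Passing through the ER and Golgi cannot have given it any, so there is no reason to add that digest. The sample was denatured, the enzyme worked in the same tube, and there is an untreated lane for comparison. I can take the blot at face value.

I will tell my supervisor that we can move on. The result gives no support to phosphorylation as the source of the spacing, although it cannot exclude resistant phosphate or phosphate that causes no shift. I will probe with antibodies against each end to look for trimming, and try sialidase with O-glycosidase to test for common O-glycans.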